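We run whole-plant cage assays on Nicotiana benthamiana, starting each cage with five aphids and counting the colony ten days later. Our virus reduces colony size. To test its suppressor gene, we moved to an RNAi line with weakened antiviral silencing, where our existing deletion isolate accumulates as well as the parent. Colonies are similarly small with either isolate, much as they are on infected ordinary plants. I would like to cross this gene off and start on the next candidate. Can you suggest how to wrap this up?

Keep the gene on your list for now. A colony stays small whether its members avoid feeding or are harmed by their food, and the knockdown may change which happens. Matching counts cannot vouch for the RNAi line or rule out the gene.

Cross both plant lines with mock, parent and deletion treatments, checking virus levels. Wire about 15 adults per combination for 12-hour electrical penetration recordings, and compare phloem ingestion with each line's mock, including the early and late halves separately. Alongside the cages, weigh 24 or more day-old nymphs per combination across five days. Rehouse them on healthy ordinary plants and measure their growth rate against similarly rehoused mocks from the same line.

Aphids that ingest less and then rebound were deterred. Those that ingest at least as much and fail to rebound were probably poisoned. Leave mixed outcomes open.

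Your standard is the parent isolate in ordinary plants. Should the deletion isolate recreate that mechanism in the RNAi line, look elsewhere for the trigger, remembering that the suppressor may still sustain titer. Should the parent change mechanism in that line, you have exposed a latent activity.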